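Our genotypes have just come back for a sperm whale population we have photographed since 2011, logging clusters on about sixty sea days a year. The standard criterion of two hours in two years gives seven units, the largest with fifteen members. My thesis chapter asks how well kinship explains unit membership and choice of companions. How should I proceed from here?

A link made under that criterion is permanent, however seldom the whales meet afterwards. A long record can thus tie distinct units together through numerous links, lowering their apparent relatedness.

Before opening the genotypes, build a network for each unit in each well-sampled year. Weight pairs by twice their days clustered together, divided by the sum of their days identified. Look for eigenvector-based modularity above about 0.3, and list the subsets' annual days together and apart.

Where separation gives way to lasting, almost constant company, keep the original units and note the merger date. Where contact waxes and wanes, keep one unit with named modules. This distinction rests on few cases, so report pooled and split results. Sparse sightings cannot confirm cohesion.

Then use permutations to test relatedness against membership. Where all adult females are genotyped, also test it against the fraction of jointly identified periods spent clustered, omitting mothers paired with their dependent calves. Check whether modules match matrilines, and rerun between-unit comparisons without merging pairs.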